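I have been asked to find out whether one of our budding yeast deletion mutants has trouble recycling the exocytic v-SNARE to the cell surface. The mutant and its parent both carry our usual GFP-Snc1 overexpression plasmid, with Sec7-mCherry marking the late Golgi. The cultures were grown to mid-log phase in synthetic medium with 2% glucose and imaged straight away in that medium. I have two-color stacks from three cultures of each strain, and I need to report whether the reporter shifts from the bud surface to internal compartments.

Is there any reason to distrust these labels? Snc1 becomes a poor reporter when it is expressed at a low level and the cells are starved in potassium acetate. It then looks diffuse in nearly every cell, although its paralog Snc2 still marks bright compartments. Starvation also lowers Golgi PI4P and can release peripheral proteins, so Sec7 would need validating. For that experiment I would want GFP-Snc2 and an integral membrane marker such as Drs2.

These cells, however, were growing in glucose right through imaging. This is the ordinary recycling assay that our plasmid is suited to, and I can use the stacks I have.

I will hide the strain names, compare cells with similar bud sizes, and classify each as having mainly polarized surface signal or mainly internal signal. After subtracting background, I will measure the share of GFP at the surface and check whether internal puncta coincide with Sec7. Each culture counts as one replicate. A consistent inward shift in the mutant would support a recycling defect.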